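Heat-shocking nematodes is meant to produce stress granules, clumps of RNA and protein, for study in the gonad core. Yet worms reared at 24°C instead of 20°C make few large ones under the same shock, possibly through acclimation.

Similarly, a fixed recipe for turning human stem cells into blood vessel progenitors can give different purities depending on their earlier growth medium. Nobody knows why. In both cases, routine upkeep helps decide a later result.

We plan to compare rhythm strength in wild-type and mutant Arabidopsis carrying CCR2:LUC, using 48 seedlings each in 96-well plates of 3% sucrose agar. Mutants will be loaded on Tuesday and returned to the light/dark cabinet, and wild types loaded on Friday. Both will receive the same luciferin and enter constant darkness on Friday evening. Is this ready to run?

Here too, a common test follows unequal upkeep, whose effects can persist.

| System | Upkeep | Test |
|---|---|---|
| Worms | Rearing temperature | Heat shock |
| Stem cells | Growth medium | Conversion |
| Seedlings | Days in wells | Dark recording |

The match suggests where to look, but the direction is particular to seedlings: even a normal mutant clock would look weak and late.

Extra light/dark cycles in wells progressively damp rhythms, increase failed fits and delay phase about an hour apiece, for reasons unknown. Entrain both genotypes on growth plates, load both late on Friday at six days old, and record from dusk. When averaging relative amplitude error, where higher means weaker, score each unfitted seedling as 1.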